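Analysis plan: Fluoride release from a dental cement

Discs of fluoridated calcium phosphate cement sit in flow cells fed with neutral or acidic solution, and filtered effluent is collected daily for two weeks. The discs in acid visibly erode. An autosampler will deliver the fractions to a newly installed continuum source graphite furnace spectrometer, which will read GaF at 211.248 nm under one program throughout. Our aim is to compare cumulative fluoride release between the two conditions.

Vaporization temperature will be fixed before the series begins, with 1300 °C as the expected choice. Erosion releases calcium and phosphate, so their errors will vary with treatment even under an identical program. Choosing 1600 °C to ensure complete breakdown would enlarge phosphate's spectral overlap and let calcium suppress the response by perhaps 20%, probably by diverting fluorine into CaF.

That estimate has a narrow basis and needs checking on this furnace. Using excess gallium, modifiers and 500 °C pyrolysis, we will map the response between 1000 and 1600 °C for a standard and the most mineral-rich fraction. We will operate just beyond the crest and confirm recovery there with and without each interferent.

Fractions will be diluted to approximately 0.1 mg/L and read with and without a 0.1 mg/L spike at matching dilution. From integrated absorbances, c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Fractions still showing phosphate bands will be diluted again, as spiking corrects only sensitivity. Cumulative release will be the sum of each dilution-corrected concentration times its fraction volume.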